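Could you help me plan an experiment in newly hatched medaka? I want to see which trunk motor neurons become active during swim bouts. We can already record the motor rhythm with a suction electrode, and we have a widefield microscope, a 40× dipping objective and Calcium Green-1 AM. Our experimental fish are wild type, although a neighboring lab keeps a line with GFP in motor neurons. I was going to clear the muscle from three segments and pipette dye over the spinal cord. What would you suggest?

Leave the muscle in place and take off only the skin. In larval zebrafish, an hour of dye on intact muscle loads most local motor neurons, probably through their peripheral axons, with little sensory labeling. Clearing muscle could cut the axons you need for both uptake and recording, while dye on the cord could enter interneurons.

Medaka will need their own validation, so treat the first batch as a pilot.

1. Dissolve 50 µg of Calcium Green-1 AM in 20 µL of Pluronic F-127:DMSO (1:4). Dilute 1:50 in Ringer's solution to about 40 µM.
2. Anesthetize with 0.02% tricaine, confirming that this suffices for medaka. Peel the midbody skin from both sides without tearing muscle.
3. Bathe the muscle in dye for a full hour in darkness, since less time may leave somata dim. Wash thoroughly.
4. Paralyze with 0.1 mM α-bungarotoxin and wash out the tricaine.
5. Image at about 20 Hz while recording a motor nerve at an intermyotomal cleft.
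6. Subtract background and calculate ΔF/F = (F − F0)/F0, with F0 averaged over about ten resting frames. Try a 10% activity threshold and compare it with the noise between bouts.

For the pilot, borrow your neighbors' fish and load them identically with Rhod-2 AM, whose fluorescence can be separated from GFP. Count the fraction of GFP cells containing dye and the fraction of dyed cells lacking GFP. Reasonable targets are a little over four fifths and about one twentieth, respectively. Even in zebrafish, those expectations rest on limited evidence, and Calcium Green is only assumed to distribute like Rhod-2.

If the counts look good, return to Calcium Green for the experiment, because Rhod-2 gives weak activity signals in this preparation. If every cell's identity must be certain, you will need genetic labeling.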